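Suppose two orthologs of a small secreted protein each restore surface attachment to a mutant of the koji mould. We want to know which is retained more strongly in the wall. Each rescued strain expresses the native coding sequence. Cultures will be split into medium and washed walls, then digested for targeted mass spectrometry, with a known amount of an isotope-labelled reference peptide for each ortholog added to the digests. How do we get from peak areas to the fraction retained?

Each digest contains a light peptide from the fungal protein and its heavy reference. The two ionize essentially alike, so their peak areas share a response factor k. For a light amount n and a reference amount s, the areas are L = kn and H = ks. Dividing cancels k and gives n = sL/H.

If the digest represents a proportion p of its fraction, the whole fraction contains n/p. Call that total W for walls and M for medium. The retained share of exported protein is then R = W/(W + M).

Does R describe the protein that does the work? That becomes a concern when a tag is fused to a small secreted fungal protein, since one design can preserve one ortholog's activity and abolish another's while leaving its destination unchanged. Here the only label sits on a separate peptide added after harvest. The fungus makes, exports and uses native protein, and that is what is measured.

Calculate R for each culture, and compare the two orthologs' means across independent cultures.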